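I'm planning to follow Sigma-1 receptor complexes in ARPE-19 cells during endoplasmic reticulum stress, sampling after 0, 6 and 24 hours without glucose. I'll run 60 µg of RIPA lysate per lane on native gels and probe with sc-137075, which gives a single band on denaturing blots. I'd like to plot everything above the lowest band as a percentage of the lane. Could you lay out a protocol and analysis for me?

Change the quantity you plot. Expect three regions, with protomers and possibly dimers at the bottom, oligomers in the middle, and something resembling a large complex at the top. Under your conditions, that top signal is background and is about as strong in cells with no receptor. Your percentage would count it as oligomer. The single denaturing band cannot validate anything on a native blot.

1. Obtain Sigma-1 receptor knockout ARPE-19 cells. Alongside your time course, treat intact wild-type and knockout cultures with vehicle or 2 µM of the antagonist BD-1047 for three hours.
2. Lyse everything in RIPA with protease inhibitors, and spin at 20,000 × g for 20 minutes at 4 °C.
3. Load the four controls and your time points, unheated and in equal amounts, on one 4–16% native gel. Your 60 µg gives stronger oligomer bands, while 25 µg gives less background.
4. Run in 0.5× TBE at 100 V for 4–5 hours at 4 °C, and transfer to PVDF at 300 mA for two hours.
5. Probe with sc-137075 at 1:1,000 overnight at 4 °C, follow with anti-mouse HRP, and image below saturation.
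6. Read the knockout lanes first, since they decide what you measure. Keep regions that vanish and exclude those that stay unchanged. One that merely fades is mixed, so load less or change antibody.
7. Measure the middle (O) and lower (P) intensities within each lane.

If you can't get the knockout, identify the two regions provisionally from the BD-1047 lane, where the lower loses signal and the middle gains it, and measure only those.

Plot O/(O+P) against hours without glucose, and label the axis "oligomer fraction of extracted receptor".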